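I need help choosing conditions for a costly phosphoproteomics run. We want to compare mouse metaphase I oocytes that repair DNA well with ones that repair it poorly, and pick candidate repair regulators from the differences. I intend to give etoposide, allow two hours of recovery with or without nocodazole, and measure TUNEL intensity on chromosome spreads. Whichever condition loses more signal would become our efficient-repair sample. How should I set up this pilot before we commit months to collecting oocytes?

Your efficient-repair label would rest on TUNEL after recovery in nocodazole, and that reading is misleading in these oocytes. Expect the signal to fall further with the drug even though substantial damage remains. You would put still-damaged cells in the efficient group and interpret every phosphorylation difference on that basis. The labelling enzyme may be unable to reach breaks in the disorganised bivalents, or the ends may be altered or wrongly joined.

Drug-only and freshly damaged controls will not warn you. Undamaged chromosomes stay normal in nocodazole, and TUNEL still rises straight after etoposide. Assign your samples by comet assay instead, as follows.

1. Split each oocyte collection into undamaged, freshly damaged and recovered groups, each with and without nocodazole. Use the exposure and two-hour recovery intended for the proteomics.

2. Reserve oocytes from all six groups for comets before making any spreads. Keep TUNEL, if you wish, to confirm the initial damage.

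3. Run alkaline comets on the groups together, and score the percentage of DNA in the tail on coded slides. Repeat with independent collections.

4. For each drug condition in each replicate, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged), using that condition's own controls. A value near one means little recovery, and a value near zero means a return to baseline.

5. Add neutral comets if you will describe your candidates as regulators of double-strand break repair, since the alkaline assay also detects single-strand and alkali-labile lesions.

6. Report low TUNEL values from recovery in nocodazole as probable under-detection. The comet cannot correct them, so leave them out of sample selection.

If one condition consistently leaves a smaller comet fraction, make it your efficient-repair sample. If neither does, hold off on the proteomics and find a pair of conditions that differ by comet.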